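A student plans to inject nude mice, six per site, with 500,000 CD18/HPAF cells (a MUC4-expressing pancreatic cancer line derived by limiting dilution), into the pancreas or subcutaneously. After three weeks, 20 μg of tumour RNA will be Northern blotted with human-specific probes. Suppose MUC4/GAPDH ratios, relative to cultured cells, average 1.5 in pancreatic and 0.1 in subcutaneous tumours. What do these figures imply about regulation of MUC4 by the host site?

Let's put cultured cells at 1, pancreatic tumours at 1.5 and subcutaneous tumours at 0.1, giving a 15-fold difference between sites. Could mouse tissue dilute the subcutaneous signal? With human-specific probes, it dilutes MUC4 and GAPDH together, so the ratio holds. Hypoxia might raise GAPDH, but a rough twofold shift would leave most of the gap intact.

We might also wonder whether the skin selects cells unable to express MUC4. To reach 0.1 that way, they would have to make up about 90% of the cancer cells within three weeks. However, the line was cloned by limiting dilution, and each graft starts from 500,000 cells of the same stock. Even a 1% negative minority would need a roughly 900-fold advantage, or about ten extra doublings, across the mice. That is unlikely, although reculturing the tumour cells and watching MUC4 return would test it directly.

We can therefore reasonably read this as regulation by the host site, with about 15 times more MUC4 mRNA in the pancreas. Most of the difference is a tenfold fall under the skin, while the pancreas maintains or modestly raises the culture level. The figures don't distinguish subcutaneous repression from loss of a supporting signal, or altered transcription from altered mRNA stability.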